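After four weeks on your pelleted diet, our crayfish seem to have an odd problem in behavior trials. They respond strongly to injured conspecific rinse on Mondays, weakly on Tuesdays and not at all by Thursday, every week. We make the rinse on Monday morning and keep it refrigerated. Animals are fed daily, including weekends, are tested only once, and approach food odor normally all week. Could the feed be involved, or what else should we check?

The likeliest cause is the rinse losing activity in the refrigerator. Crayfish alarm cue can degrade within hours to a day or so, and your response tracks its age. The feed is very unlikely to be involved, since daily feeding wouldn't produce a weekly cycle, and normal approaches to food odor show that the animals can smell and are motivated.

To confirm it, make a fresh rinse on Thursday and test it alongside Monday's batch and a water blank, using separate animals. If only the fresh rinse works, you have your answer.

I'd switch to freezing, since northern crayfish rinse stays active for about a month at minus 20 °C. Pool rinse from about three donors, at 100 mL each, and freeze single-day aliquots immediately. This uses fewer animals than daily preparation and removes day-to-day donor variation. Thaw one each day, keep it on ice and use it within about three hours. Diluting tenfold after thawing stretches the batch, at a dose of 20 mL per 10 L of tank water.

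Freezing may not work for every species or preparation, so first compare thawed rinse with fresh rinse and water at your working dilution. If it fails, prepare rinse just before each session and use it within an hour or two, holding donor mass per volume constant.

If fresh rinse also fails on Thursday, look for something else on a weekly schedule, such as water changes or cue building up in arenas or shared water. Cleaning and refilling the arenas with cue-free water between trials would address the buildup. Plan to repeat any trials run with refrigerated rinse, since they probably underestimate the response.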